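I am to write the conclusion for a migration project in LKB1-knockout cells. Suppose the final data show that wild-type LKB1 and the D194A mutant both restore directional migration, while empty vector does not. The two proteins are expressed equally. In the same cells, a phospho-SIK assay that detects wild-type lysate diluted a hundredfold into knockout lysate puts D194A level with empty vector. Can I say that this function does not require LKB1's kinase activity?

I should report that the data support a kinase-independent function. That reading goes wrong when the rescuing mutant still has some activity, as with K78I, which reportedly retains about 10% despite its kinase-dead label. My mutant is D194A, and a sensitive assay shows it to be inactive in these very cells, at the same protein level as wild type. Wild type rescues too, so the usual interpretation applies with no further experiment. I will write that catalytically inactive LKB1 restores directional migration, supporting a role that does not require its kinase activity.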